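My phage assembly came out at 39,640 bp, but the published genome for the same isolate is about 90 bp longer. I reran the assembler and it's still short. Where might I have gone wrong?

You may have done nothing wrong. Most likely the phage has a direct terminal repeat that the published record includes at both ends and your assembler collapsed into one copy. Rerunning won't change that.

Check the record for an annotated repeat of about 90 bp, then align the two genomes with BLASTn, allowing for a different start and orientation. If the difference is one repeat copy, map your reads back and look for roughly doubled coverage there. Then reopen the contig at the start of the repeat and add the second copy to the far end.

If unique sequence is missing from the ends, suspect the library or trimming. Tagmentation kits such as Nextera commonly lose the last few dozen bases of linear DNA. Mapping raw reads to the published genome will show whether you have those bases. If you don't, run-off Sanger sequencing on phage DNA, with outward-facing primers about 200 to 300 bp from each end, will recover them.

An internal gap suggests a collapsed tandem repeat or a real deletion in your stock, and sequencing a PCR product across it will distinguish them. Only add bases that your own data support, since published records can also be wrong, sometimes through a leftover assembler overlap that mimics a terminal repeat.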